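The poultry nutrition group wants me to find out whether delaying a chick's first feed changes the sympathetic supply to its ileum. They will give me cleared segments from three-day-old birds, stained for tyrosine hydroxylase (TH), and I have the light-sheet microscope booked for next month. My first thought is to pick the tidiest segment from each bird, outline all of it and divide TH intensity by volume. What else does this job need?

I need to know that every outline holds the same layers, and tidiness won't tell me. In cleared ileum from newborn mice, pieces that look whole can lack some outer wall, with the myenteric plexus gone too. The nerve bundles entering that tissue also glow intensely. Both points come from looking at images, with no figure for how far they shift a TH reading. Chick gut is beyond that evidence, so I'll treat its wall as something I have to inspect.

For each stack I'll build a 3D surface from autofluorescence and look for patches where the submucosal plexus is uncovered. As this is a different preparation, I'll confirm each suspect patch by tracing the muscle coat through orthogonal autofluorescence slices. At a fold the coat should carry on, and I'll keep the region. At a real gap it will stop, and I'll drop the region.

I'll tell the group to allow time for manual review. Their number will be TH intensity per volume of wall with both plexuses complete, after I've cut away entering bundles, mucosa and gut contents.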